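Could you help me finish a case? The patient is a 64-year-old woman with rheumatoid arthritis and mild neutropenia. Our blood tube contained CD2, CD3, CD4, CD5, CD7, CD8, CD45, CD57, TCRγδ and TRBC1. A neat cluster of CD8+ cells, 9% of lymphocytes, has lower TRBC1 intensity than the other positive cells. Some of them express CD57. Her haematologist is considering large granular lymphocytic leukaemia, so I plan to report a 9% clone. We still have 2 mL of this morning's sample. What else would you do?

Hold back the word "clone". With TRBC1 as the sole isoform stain, false dim clusters are common, even in people with no T-cell malignancy. Yours could be real, but this tube has not shown that. I would proceed as follows.

1. Issue an interim comment: "TRBC1-dim cells represent 9% of lymphocytes. The finding may be a staining artefact and is indeterminate for clonality. Dual TRBC1/TRBC2 staining is advised."

2. Restain today's blood with both antibodies in the same tube as your gating markers. This matters most, because it shows whether the cells use one isoform or a mixture. If TRBC2 is unavailable, her neutropenia justifies Vβ analysis or TCR gene rearrangement testing.

3. Exclude γδ cells and gate without looking at TRBC. You might use CD8+ CD57+ cells with reduced CD5 or CD7, if they form a distinct population. A gate drawn on dim TRBC1 builds in the uniformity you are trying to test.

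4. Acquire at least 200 events in that gate and plot TRBC2 against TRBC1.

5. Check that her background T cells form two clear groups. Expect TRBC2:TRBC1 ratios near 1.3 for CD4+ cells and 1.8 for CD8+ cells.

6. Calculate the same ratio for the suspect population. Below 0.18 or above 5.7 means restriction, corresponding to more than 85% of one isoform. These limits rest on limited evidence, so verify them on your own controls. Do not guess the isoform, since TRBC1-dim neoplasms are often TRBC2-restricted.

7. If surface CD3 or TRBC remains weak or absent, repeat with cytoplasmic staining. Describe absence of both isoforms as aberrant loss.

8. If the cells are mixed, report that no restriction was demonstrated. If they are restricted, report the size and phenotype. Incidental clones are usually small and CD8+, so her counts, phenotype and clinical course must decide between a clone of uncertain significance and leukaemia.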